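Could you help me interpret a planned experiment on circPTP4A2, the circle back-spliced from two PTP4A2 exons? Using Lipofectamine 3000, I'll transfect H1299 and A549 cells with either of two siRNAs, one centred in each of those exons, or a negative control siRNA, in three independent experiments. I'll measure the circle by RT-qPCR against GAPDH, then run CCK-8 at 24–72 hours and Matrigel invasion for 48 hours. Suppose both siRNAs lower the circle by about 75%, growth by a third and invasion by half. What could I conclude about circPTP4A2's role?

I'll start with where the circle comes from. PTP4A2 pre-mRNA can be back-spliced into the circle or spliced normally into mRNA, and both products contain these two exons. Only the back-splice junction distinguishes the circle's sequence. An siRNA spanning that junction would match the mRNA over only about half its length, but these siRNAs are centred within the exons, so each matches both RNAs completely.

Once they are loaded into RISC, I therefore expect them to cut the cytoplasmic mRNA too. Could that loss be too small to matter? With enough delivery to remove 75% of the circle, I doubt it. The mRNA will probably fall comparably, followed by its protein, the phosphatase PRL-2, which itself promotes growth and invasion. That could account for both phenotypes entirely. Agreement between two siRNAs argues against unrelated off-target effects, but both share this target in both cell lines.

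Next I follow the RNA into the qPCR. Divergent primers would correctly report loss of the circle while leaving the linear loss unseen, and GAPDH normalization wouldn't reveal it. At the invasion step, I am counting cells that have both survived and crossed over 48 hours. If cell number falls by a third there too, halved counts could mean only roughly a quarter less invasion per cell.

So I could conclude that targeting RNAs containing these exons reduces growth and possibly invasiveness, but I couldn't assign either effect to circPTP4A2. I would switch to two siRNAs spanning the back-splice junction and confirm that PRL-2 protein and linear mRNA, measured with primers outside the circularized exons, stay unchanged. I'd add a linear-only siRNA for comparison and correct invasion for cell number. If the effects persist with circle-specific knockdown and are rescued by an siRNA-resistant circle, I would then credit the circle.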